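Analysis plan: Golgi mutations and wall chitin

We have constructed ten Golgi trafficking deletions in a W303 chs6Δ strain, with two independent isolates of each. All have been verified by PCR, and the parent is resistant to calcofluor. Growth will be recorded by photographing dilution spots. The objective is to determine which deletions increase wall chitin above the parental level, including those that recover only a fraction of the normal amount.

The customary test uses YPD and escalates the dye to find weak effects, but 50 µg/mL can miss partial suppressors and 100 µg/mL can inhibit mutants with no added chitin. Our primary readout will therefore be growth on synthetic complete agar with 50 µg/mL calcofluor, buffered with 70 mM potassium phosphate at pH 7.0 to keep the dye soluble.

Because the supporting evidence is sparse and comes from YPH499, calibration in W303 will come first. We will adopt the lowest dose that resolves the weak suppressor chs6Δ apl6Δ from chs6Δ without inhibiting the nonspecific control, chs6Δ apl1Δ. Wild type and chs6Δ apl2Δ will serve as strongly sensitive references.

Tenfold series will be scored against dye-free plates after two and three days at 30°C. A candidate is any strain showing repeatable, dye-dependent inhibition beyond that of chs6Δ. Resistance on YPD will not exclude it.

Candidates and ambiguous negatives will undergo alkali extraction, chitinase digestion and N-acetylglucosamine measurement. We will declare restoration only when chitin, normalized to wild type, exceeds that of chs6Δ across independent experiments.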